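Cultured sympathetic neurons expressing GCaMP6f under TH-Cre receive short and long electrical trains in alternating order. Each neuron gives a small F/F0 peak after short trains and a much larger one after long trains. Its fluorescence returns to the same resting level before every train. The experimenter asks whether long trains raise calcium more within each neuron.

**1. What is the usual analysis, and when does it fail?**

One compares peak F/F0, which can mislead between unevenly labeled cells. Barely fluorescent cells give smaller ratios, plausibly because autofluorescence dominates F0.

**2. Could uneven labeling explain this difference?**

No, because each neuron is compared with itself at an unchanged baseline. Any autofluorescence scales both rises equally and cannot change their order.

**3. What should the experimenter do?**

Subtract background, divide each peak by its preceding baseline, and compare the paired values. The larger peaks indicate larger calcium rises.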